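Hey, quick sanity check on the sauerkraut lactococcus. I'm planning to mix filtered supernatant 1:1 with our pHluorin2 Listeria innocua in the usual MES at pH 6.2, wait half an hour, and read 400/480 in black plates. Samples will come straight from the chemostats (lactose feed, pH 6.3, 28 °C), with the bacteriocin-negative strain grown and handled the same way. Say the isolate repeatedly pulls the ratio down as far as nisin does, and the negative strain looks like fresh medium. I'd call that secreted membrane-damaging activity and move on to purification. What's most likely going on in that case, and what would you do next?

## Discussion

Could acid alone pull the ratio down? I start there because pHluorin2 reports internal pH, and spent medium carries plenty of lactate. But the cultures are held at pH 6.3 and the buffer is at 6.2. Mixing them should barely move the external pH. Less than one percent of the lactic acid is undissociated there. The negative strain also brings its own fermentation acids and does nothing. The two strains could differ in acetate output, but I doubt that would mimic a full nisin response.

Could the medium distort the optics? Broth can fluoresce and absorb near 400 nm. Yet fresh medium and the negative supernatant agree, so I see little room for that. What about phage? It would pass the filter, but a lactococcal phage is very unlikely to attack Listeria. Peroxide also seems a poor explanation for a complete, repeatable collapse within half an hour.

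Does the culture pH hide anything? Cationic bacteriocins can stick to producer cells near pH 6, and nisin is less stable there than in acid. Both effects would weaken the signal. Neither would create a false positive.

So what is the likely agent? I expect a bacteriocin that permeabilises the membrane and lets the internal pH fall to that of the buffer. Plant lactococci often make nisin, so it could well be nisin A or Z. Does matching the control mean equal potency? No, because the response bottoms out once the gradient is gone.

I am fairly confident that this is real secreted membrane-damaging activity, and I would go ahead with purification as planned. Cation exchange followed by reversed phase is a sensible route, with the same assay tracking the fractions. An intact mass on the active peak should then show whether you have a known nisin.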